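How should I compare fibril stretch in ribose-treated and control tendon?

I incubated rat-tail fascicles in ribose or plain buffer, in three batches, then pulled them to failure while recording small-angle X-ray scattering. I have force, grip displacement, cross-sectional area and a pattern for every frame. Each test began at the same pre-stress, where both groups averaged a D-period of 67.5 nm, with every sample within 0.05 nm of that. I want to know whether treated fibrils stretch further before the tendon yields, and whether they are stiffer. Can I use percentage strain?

Best answer: Your peaks come from the regular stagger of collagen molecules along each fibril. Pulling lengthens that repeat, D, and strain expresses the change relative to D₀, the period at pre-stress.

This becomes misleading when a treatment moves D₀. Strong glycation with methylglyoxal can shorten it by 1–2 nm, while a native fibril extends only a little over 2 nm before yield. Treated fibrils can then show much more strain without reaching a longer period, and you would need to compare absolute D.

Your groups both start at 67.5 nm, however, and their scatter is tiny beside that extension. Percentage strain is fine, so proceed as usual.

1. Calculate strain for each frame as (D − D₀)/D₀, using that sample's own D₀. Multiply by 100 for a percentage.

2. Divide force by cross-sectional area to get tissue stress. Locate yield on every tissue stress–strain curve by the same rule, such as a 0.2% strain offset.

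3. Read fibril strain at yield and inspect the peaks there. Beyond yield they broaden, and in treated samples they may split into loaded and relaxing populations. Fit any split peak with two Gaussians, since one period would misrepresent it.

4. Provided the matrix carries negligible load, divide tissue stress by the fibril area fraction, about 0.74 in rat-tail tendon, to get fibril stress.

5. Take the maximum slope of smoothed fibril stress against fractional fibril strain as the modulus. Dividing by D₀ gives stiffness in MPa/nm, which will tell the same story here.

6. Compare yield strain and modulus between groups with batch as a factor, because stresses can vary substantially between batches. Report the differences with confidence intervals.

With your matching baselines, a higher yield strain in the ribose group would also mean that its fibrils reach a longer period.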